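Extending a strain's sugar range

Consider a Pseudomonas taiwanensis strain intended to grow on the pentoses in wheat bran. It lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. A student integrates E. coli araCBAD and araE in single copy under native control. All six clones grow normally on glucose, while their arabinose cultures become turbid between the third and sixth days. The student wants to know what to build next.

The next construct should contain only araC and araBAD, joined by their native divergent promoter region. This host already admits enough arabinose for good growth, and araE can impair that growth. Neither single copy nor native control guarantees tolerable expression in another species. Excess transporter upon induction is the likely, though unmeasured, cause, which would explain why glucose cultures look healthy.

Long, variable lags call for a search for a harmful or overactive component before any increase in transport or expression, since an increase may worsen the defect. Purify colonies from independent late cultures and return them to arabinose. If they now start promptly, sequence their cassettes. Repeated stops or frameshifts in one gene argue for removing it, whereas missense changes call for a deletion to learn whether the gene is still needed.

Rebuild the change in the unevolved parent, and accept the explanation when both lag and growth rate match the isolates. Laboratories report mixed outcomes, so compare constructs with and without araE in your own strain.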